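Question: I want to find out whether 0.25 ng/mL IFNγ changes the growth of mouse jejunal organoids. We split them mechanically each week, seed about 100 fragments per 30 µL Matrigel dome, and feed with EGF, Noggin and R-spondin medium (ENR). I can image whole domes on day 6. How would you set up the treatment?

Best answer: Your experiment begins with a routine step that wounds the material. Handling can leave cells vulnerable, and the resulting deaths get blamed on whatever is being tested. Certain yeast mutants, for instance, die in the saline used to dilute them for counting, probably from osmotic shock, which distorts estimates of how well they survive a stress.

For you, splitting is the hazardous step. Dose the raw fragments and you will count too few organoids, then conclude that IFNγ inhibits growth. Vehicle controls miss this because injury and cytokine interact. Even 0.25 ng/mL lowers establishment when added within five minutes, whereas it does not after 90 minutes. Nobody yet knows why.

Note the disruption time and give every well 500 µL of plain ENR. Wait at least 90 minutes, equally for all wells; 24 hours is convenient. Count, switch to IFNγ or vehicle, and refresh after two days. Return to plain ENR after four days of exposure, since five can deplete stem cells, and measure both number and area on day 6.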